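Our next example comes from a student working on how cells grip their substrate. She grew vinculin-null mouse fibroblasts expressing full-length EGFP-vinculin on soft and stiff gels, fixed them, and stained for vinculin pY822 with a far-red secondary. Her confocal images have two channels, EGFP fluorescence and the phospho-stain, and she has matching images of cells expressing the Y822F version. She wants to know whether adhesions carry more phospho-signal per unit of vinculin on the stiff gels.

You would hesitate over a vinculin mask if it came from an antibody that misses the phosphorylated pool, as V9131 and V4505 do in fixed developing mouse heart, perhaps because their epitopes become hidden. But look at where her total signal originates. Every vinculin molecule is made with EGFP attached, so no antibody has to reach it. She can proceed conventionally: outline adhesions in EGFP, subtract background from both channels, and divide mean phospho-intensity by mean EGFP intensity. She then compares that relative ratio between gels, with the Y822F cells establishing nonspecific staining.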